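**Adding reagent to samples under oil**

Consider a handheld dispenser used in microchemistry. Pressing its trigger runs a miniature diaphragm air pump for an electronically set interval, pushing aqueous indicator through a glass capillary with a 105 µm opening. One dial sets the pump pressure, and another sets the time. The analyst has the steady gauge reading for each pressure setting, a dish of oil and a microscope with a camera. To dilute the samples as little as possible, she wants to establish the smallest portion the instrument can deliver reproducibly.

The smallest portion is best sought with the highest pressure and a very brief pulse. A gentle, longer push seems more delicate, but it can roughly double the minimum reliable volume.

The probable explanation is that liquid stays in the capillary until pressure exceeds 2γ/R, where γ is interfacial tension and R is meniscus radius. A motor starting from rest takes time to reach that threshold. Driven hard, it crosses promptly. Driven weakly, it ejects unpredictably unless left on long enough to make a larger drop. Poiseuille calculations based on steady gauge readings can also greatly overestimate delivery, because a brief pulse probably never reaches those pressures.

1. Fit the capillary without a restrictor, and select maximum pressure and 10 ms.
2. Dispense several drops into oil and photograph them beside a scale. Convert each diameter with V = πd³/6, so that 363 µm corresponds to 25 nL.
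3. Holding pressure constant, shorten the interval by 1–2 ms and repeat. When misses appear or variation climbs sharply, go back to the shortest dependable interval.
4. Explore longer intervals to locate the upper limit, which may lie at only a few tens of milliseconds.
5. Fit V = a + bt to volume against duration t within the stable range, leaving the intercept a free.
6. Lower the pressure if the liquid jets, or if larger doses call for more linear, forgiving timing.
7. Confirm the final setting with new drops. For watery solutions, expect a minimum of a few tens of nanoliters and a standard deviation of around 15%.

Recalibrate whenever the capillary, liquid or pressure changes. Syrupy reagents have a higher minimum and may dispense only at full pressure.

These expectations have a narrow experimental basis, and the mechanism is inferred, so rely on your own calibration. Stronger pumps and much finer tips need separate sweeps of pressure and time, as do valves fed by pressurized reservoirs, which may deliver far more.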